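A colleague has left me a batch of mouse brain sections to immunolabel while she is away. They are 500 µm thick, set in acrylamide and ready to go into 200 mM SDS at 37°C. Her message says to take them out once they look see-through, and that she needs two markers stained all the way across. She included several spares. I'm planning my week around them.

Judging by eye could leave her with well-stained surfaces and poorly labeled interiors. One to two days usually works best here, and a third reduces labeling depth, probably by damaging epitopes. Labs disagree on this, so I'll check with spares cleared for one, two or three days, stained for 18 hours and imaged alike. For each antibody, I'll plot mean intensity inside the segmented structures minus the mean outside against depth. The batch gets whichever time pushes the half-maximum point deepest without substantially dimming either marker.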